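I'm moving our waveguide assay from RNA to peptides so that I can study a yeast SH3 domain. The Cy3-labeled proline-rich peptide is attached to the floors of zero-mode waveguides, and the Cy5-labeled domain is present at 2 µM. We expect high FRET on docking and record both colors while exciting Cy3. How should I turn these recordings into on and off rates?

Identify docking through the donor's dimming. Your labeled domain can stick to the wells and add acceptor signal even though you excite only Cy3. That fools a FRET efficiency threshold but leaves the donor steady.

Cut out donor blinks and bleaching, and find each peptide's D0, the median of its upper donor plateau. From acceptor A and donor D, compute A × (D − D0)² frame by frame. Set a separate cutoff in each trace's gap between baseline and clear events, then fit the bound and unbound dwell times. Support comes from just one protein–RNA system, so test a nonbinding peptide with 2 µM domain.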